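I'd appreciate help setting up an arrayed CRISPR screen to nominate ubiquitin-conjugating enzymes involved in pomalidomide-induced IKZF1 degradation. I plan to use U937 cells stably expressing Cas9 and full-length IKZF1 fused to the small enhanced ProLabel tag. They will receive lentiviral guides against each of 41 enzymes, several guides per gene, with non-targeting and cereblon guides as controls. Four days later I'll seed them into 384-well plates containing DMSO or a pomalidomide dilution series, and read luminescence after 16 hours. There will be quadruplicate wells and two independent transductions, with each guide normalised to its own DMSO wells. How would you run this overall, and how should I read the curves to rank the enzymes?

I first wonder whether the reporter could have different requirements from native IKZF1. It retains the full protein and its zinc-finger degron, and the tag is small, so the same cereblon ligase should recruit the same enzymes. Overexpression could shift potency, but is unlikely to invent a top hit.

Next I compare timescales. Editing takes roughly two to three days, leaving one or two days for protein loss. With roughly daily divisions, dilution alone leaves a quarter to a half, and turnover lowers that further. Partial depletion and redundancy, especially among UBE2D enzymes, will weaken some hits, so negatives won't exclude involvement.

Degradation takes roughly an hour or a few hours, so 16 hours approaches steady state. That needn't hide hits, because the remaining fraction is approximately basal turnover divided by basal plus induced turnover. If induced turnover is nine times basal, 10% remains, and slowing it threefold leaves 25%, which is readily measurable.

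I would run it as planned, with high transduction efficiency and about ten concentrations from 0.1 nM to 10 µM. Four guides per gene in quadruplicate, including DMSO, need roughly 20 plates per transduction, each carrying both controls. I'd seed a few thousand cells per well, within the linear signal range, and flag guides with very low DMSO signal. I'd rank genes by median area under the normalised curve, scaled between non-targeting and cereblon controls, requiring agreement across guides and transductions. Both raised plateaus and rightward shifts count. The leaders are credible nominations, to confirm by endogenous IKZF1 blotting and rescue.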